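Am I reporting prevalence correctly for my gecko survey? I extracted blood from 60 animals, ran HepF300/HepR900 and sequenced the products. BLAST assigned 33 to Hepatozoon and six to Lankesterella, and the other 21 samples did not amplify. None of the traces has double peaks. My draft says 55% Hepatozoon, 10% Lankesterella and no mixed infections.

Retest the six Lankesterella geckos using hemogregarine-specific primers (HEMO, for example) or qPCR with a melt curve. HepF300/HepR900 favor eimeriorinids, including Lankesterella, over their intended target, so a gecko carrying both can produce no double peaks at all.

Finding gamonts on a smear would also resolve an animal as positive, but finding none could just mean a light infection. For now, list those six as undetermined for Hepatozoon, give detected prevalence as 33/60 to 39/60 (55% to 65%), and delete the claim that there were no mixed infections.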